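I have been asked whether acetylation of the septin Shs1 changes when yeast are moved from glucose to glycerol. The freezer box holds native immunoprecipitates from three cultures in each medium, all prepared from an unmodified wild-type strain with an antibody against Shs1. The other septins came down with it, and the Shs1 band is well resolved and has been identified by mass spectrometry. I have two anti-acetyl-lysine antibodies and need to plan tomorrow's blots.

The antibody captured Shs1 from unmodified cells, so the protein has its natural ends. I would worry if it carried terminal GFP or even a short epitope, because a tag can suppress acetylation while the complex still assembles. In that case I would recover untagged Shs1 through tagged Cdc11. Here there is no tag to interfere, and these samples will do as they are. I will probe with both antibodies, divide each acetyl-lysine signal by the amount of Shs1 recovered, and compare glucose with glycerol across the replicates.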